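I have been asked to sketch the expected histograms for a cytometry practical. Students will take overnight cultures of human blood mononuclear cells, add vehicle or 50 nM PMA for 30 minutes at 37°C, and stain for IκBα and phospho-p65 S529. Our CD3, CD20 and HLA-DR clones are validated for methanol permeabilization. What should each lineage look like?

Losing lineage markers to methanol would be the obvious fear, but these clones tolerate it. What needs thought is that we are supplying one member of a familiar pair of stimuli and looking very early. When a process needs two inputs to finish, its opening steps may still run on one.

Remembering that cytokine production needs ionomycin too, I could easily draw a large unresponsive T cell peak. But PMA probably reaches IκB kinase through protein kinase C without that help. My sketch would understate the response, and students with failed stimulations would think they had succeeded.

At this dose and time, PMA by itself activates NF-κB in essentially every T cell and B cell. I will draw both populations moving as a whole, left for IκBα and right for phospho-p65. Monocytes are known not to respond robustly here, so they stay near vehicle. I will run a pilot to get the distances right, since shifted peaks may overlap their controls. Anyone who finds many unmoved T cells should check the PMA, bath temperature and fixation.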